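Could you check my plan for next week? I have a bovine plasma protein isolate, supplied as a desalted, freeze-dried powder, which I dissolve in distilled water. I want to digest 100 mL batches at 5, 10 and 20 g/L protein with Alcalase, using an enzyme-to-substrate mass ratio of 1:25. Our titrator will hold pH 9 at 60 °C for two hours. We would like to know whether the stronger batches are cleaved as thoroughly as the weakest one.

Your dilution series is suitable as it stands. Such a series can mislead with whole citrated plasma, where salts and anticoagulant rise along with protein. Small solutes can then depress hydrolysis even in the weakest batch, so the plasma needs dialysing first. Your powder is already desalted and goes into distilled water, so you can proceed directly.

1. Make a stock somewhat above 20 g/L, check that it has dissolved, and assay its protein, since powder weight includes moisture.
2. Prepare 100 mL batches containing 0.5, 1.0 and 2.0 g of protein. Make three of each and randomise the running order.
3. Bring each batch to 60 °C and adjust it to pH 9. Leave the base used for this adjustment out of your total.
4. Add 20, 40 or 80 mg of enzyme, respectively. Hold the pH with standardised sodium hydroxide for two hours and record the volume delivered.
5. Run a blank without enzyme at each loading and subtract its base consumption.
6. Calculate the degree of hydrolysis as DH (%) = 100 × V × N / (m × α × h). Here V is the corrected base volume in mL, N is its normality and m is protein in grams. Use α = 0.992 for your conditions and h = 8.3 meq/g for bovine plasma protein.
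7. Plot DH against loading and judge the differences against the scatter among replicates.

Read the plot in the ordinary way. If it is flat, you can work at 20 g/L without losing cleavage. If it falls, report a real effect of loading under these conditions, although the series alone will not tell you the mechanism.

Should peptide size matter for your product, stop additional batches at the same DH and compare them by size-exclusion chromatography. Cutting the same fraction of bonds does not always produce the same fragments.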